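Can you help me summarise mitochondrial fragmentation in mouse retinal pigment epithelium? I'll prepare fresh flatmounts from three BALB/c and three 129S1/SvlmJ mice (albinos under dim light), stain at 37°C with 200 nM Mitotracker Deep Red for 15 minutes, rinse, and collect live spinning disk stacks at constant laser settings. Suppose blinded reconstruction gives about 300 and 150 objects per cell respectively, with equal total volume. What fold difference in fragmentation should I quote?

MitoTracker Deep Red accumulates in polarised mitochondria, and reconstruction counts each connected stretch of signal as one object. At equal total volume, more objects means smaller pieces.

The 129 strain is pigmented, so melanin could dim its signal at fixed laser settings. However, absorption is weaker in the far red, and substantial dimming would shrink the recovered volume and tend to break networks apart. Your pigmented cells have equal volume and fewer objects, so that is an unlikely explanation.

Quote about twofold greater fragmentation in BALB/c, defined as objects per unit mitochondrial volume, with mean object volume halved. Show the per-mouse values and calculate uncertainty with three animals per strain.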